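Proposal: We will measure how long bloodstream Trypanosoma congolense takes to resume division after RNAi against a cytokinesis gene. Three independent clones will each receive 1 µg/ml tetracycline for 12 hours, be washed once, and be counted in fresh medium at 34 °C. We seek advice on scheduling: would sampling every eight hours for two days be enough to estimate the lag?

Review: One might fear that a single odd clone would set the answer, but three independent clones guard against that.

The schedule, however, assumes that the stimulus ends at the wash. Where a stimulus greatly exceeds its threshold, even the small share that escapes removal may remain active, and the true release comes at some unknown later time. Here residual tetracycline could maintain RNAi into the counting period. All three clones might then agree on an inflated lag, or show no recovery within your window. More frequent sampling would not expose the error.

This is only a suspicion for T. congolense, but there is a useful precedent in bloodstream T. brucei. Your dose is about 500 times what VSG arrest needs in that species. Reversible arrest is best obtained there with doxycycline reduced to about 300 pg/ml, which is fully effective and still lets washed cells recover. Tetracycline requires roughly 2 ng/ml and is reportedly more erratic.

Please settle the dose before the timetable. In medium with tetracycline-free serum, give each clone 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, extending the range if needed. Choose the lowest that consistently equals your standard induction. Then pilot the washout at that dose, following target mRNA and growth for at least three days, since even T. brucei pauses for about one. Place your eight-hourly counts around the upturn that the pilot reveals, if there is one.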